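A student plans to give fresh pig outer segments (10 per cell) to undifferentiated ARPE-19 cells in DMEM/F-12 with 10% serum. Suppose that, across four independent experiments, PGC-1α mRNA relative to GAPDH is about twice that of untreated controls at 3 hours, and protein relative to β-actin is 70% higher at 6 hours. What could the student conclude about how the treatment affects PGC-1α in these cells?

Outer segment feeding is modelled on mature retinal pigment epithelium, and relies on cells having receptors for the particles and access to bridging proteins. Undifferentiated ARPE-19 cells lack full polarity and many mature features, so their suitability deserves a check. They nevertheless express αvβ5 integrin and bind and ingest outer segments, while serum supplies ligands such as vitronectin and protein S. The necessary properties are therefore present. Immaturity could make the response differ from that of native tissue, but the question concerns these cells, and the untreated controls are equally immature.

Normalisation to housekeeping genes and proteins assumes that the extract comes from the cultured cells, whereas here pig material has been added. Could it supply the extra signal? Outer segments have no nuclei and very little RNA, and PGC-1α is a scarce, mainly nuclear protein. Contaminating retinal fragments would have to contribute as much amplifiable PGC-1α transcript as the cells themselves, which is implausible at ten particles per cell after ordinary washing. Outer segments do carry GAPDH protein, but that does not affect an mRNA reference, and any added actin would lower the protein ratio.

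A fall in the references could also mimic induction. However, GAPDH mRNA would have to halve within three hours, and β-actin protein fall by about 40% within six. Both are abundant and fairly long-lived, so two such losses after a modest feeding are unlikely. A rise in transcript followed by a somewhat smaller rise in protein fits a rapidly inducible, short-lived regulator well.

The student can conclude that outer segment treatment increases PGC-1α expression in undifferentiated ARPE-19 cells under these conditions, about twofold for mRNA at three hours and 1.7-fold for protein at six hours. Whether binding, ingestion or a constituent of the preparation triggers the rise, and whether downstream PGC-1α activity increases, are separate questions.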